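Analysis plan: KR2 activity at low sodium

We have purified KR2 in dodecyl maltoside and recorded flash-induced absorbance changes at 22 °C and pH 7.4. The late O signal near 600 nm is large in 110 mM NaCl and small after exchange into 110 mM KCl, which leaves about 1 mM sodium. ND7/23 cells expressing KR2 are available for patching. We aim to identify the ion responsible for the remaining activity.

The KCl sample cannot settle this alone. KR2 transports potassium weakly, so crediting the remainder to sodium or protons would overstate their roles, even if published rate constants make sodium look sufficient.

1. We will first make the decisive comparison, using the non-transported cation N-methyl-D-glucamine (NMG). The buffers will contain 110 mM sodium, 1 mM sodium plus 109 mM NMG, and 1 mM sodium plus 109 mM potassium, at equal pH and ionic strength. We expect barely any O in NMG and will attribute the third buffer's excess over it to potassium.
2. We will titrate potassium against NMG at fixed sodium. The excess should grow with potassium.
3. We will confirm transport by whole-cell voltage clamp, varying the pipette solution because an outward pump draws from inside. If currents are tiny, we will add trafficking signals at both termini.
4. We will fit the light-off decay with two exponentials and combine their amplitudes and time constants as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, added substrate should increase stationary current and shorten τ.
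5. We will test protons by varying intracellular pH from 6 to 9 at low sodium, alongside a known proton pump. Unchanged stationary current would argue against proton transport. Current lost at acidic external pH without slower kinetics may reflect inactivation.
6. We will compare spectra with flash-induced currents at the same sodium and pH, weighting each decay component by its charge, Aτ. Alkaline pH can restore O with little change in current kinetics, so we will read neither O amplitude as transport nor missing O as proton pumping.

Findings across laboratories are mixed, so these controls must establish the assignment in our preparation. Our report will note that detergent and cells may differ, that residual sodium may matter at alkaline pH, and that very high affinity proton transport remains possible.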